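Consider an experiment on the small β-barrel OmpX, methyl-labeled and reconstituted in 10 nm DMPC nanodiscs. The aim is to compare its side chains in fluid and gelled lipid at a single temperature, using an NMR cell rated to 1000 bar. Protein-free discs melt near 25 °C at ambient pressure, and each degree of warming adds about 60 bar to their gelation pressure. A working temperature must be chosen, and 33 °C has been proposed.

At 33 °C, empty discs gel near 500 bar, but the protein sample will probably remain mostly fluid up to the cell's limit. A disc this small holds only about four lipid shells around the barrel, and one protein can delay their gelation by 600–650 bar, much like 10 °C of warming.

Estimate the loaded midpoint, in bar, as P ≈ 60(T − 25) + ΔP, with T between 25 and 35 °C and ΔP ≈ 600–650. This gives about 1100 bar at 33 °C and 600 bar at 25 °C, so work at 25 °C.

The offset rests on narrow evidence, and its size or even sign may differ between proteins. Measure it by recording proton spectra of loaded and empty discs every 100 bar, after 15 minutes of equilibration, and locating each sigmoidal inflection in acyl-chain intensity. A true transition moves to higher pressure on warming and vanishes with a low-melting unsaturated lipid.

Assign phases from the loaded curve. Above its transition, describe the outer lipids as gelled, since simulations suggest that the inner two shells stay largely disordered.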